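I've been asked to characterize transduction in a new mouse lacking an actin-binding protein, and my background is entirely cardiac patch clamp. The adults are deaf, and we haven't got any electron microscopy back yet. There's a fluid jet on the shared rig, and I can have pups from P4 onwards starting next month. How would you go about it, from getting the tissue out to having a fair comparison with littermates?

I'd record fluid-jet responses from outer hair cells at P5 to P7, when dissection is manageable and degeneration is less likely. The jet suits potentially malformed bundles, which a stiff probe would contact unevenly. Practise on wild types until you routinely get around 0.7 to 1 nA.

- Dissect in cold solution containing (mM) 135 NaCl, 5.8 KCl, 1.3 CaCl2, 0.9 MgCl2, 0.7 NaH2PO4, 5.6 glucose and 10 HEPES, pH 7.4. Open the cochlea, remove the stria and tectorial membrane, and secure the apical turn under nylon strands. Record at room temperature within two hours.
- Fill 3 to 4 MΩ electrodes with (mM) 135 CsCl, 3 MgCl2, 1 EGTA, 5 Na2ATP and 10 HEPES, pH 7.3. Under a 60x immersion objective, clear neighbouring cells by suction and patch the basolateral membrane. Hold at -80 mV, compensating series resistance.
- Place an 8 to 10 µm jet tip about 10 µm from the bundle along its axis of symmetry. Null resting flow against debris first, because it biases resting open probability.
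- Apply brief 50 Hz sinusoids, increasing the drive until the current flattens, but stopping short of splitting the bundle. Measure peak-to-peak current and the fraction active at rest.

Compare littermates blind, matching age and cochlear position. Start with five or six pups per genotype across at least three litters, with two or three cells each, and treat the animal as the replicate. Exclude on recording quality, never on response size. Sensitivity comparisons need bundle displacement from a photodiode or fast camera, since softer bundles move further under the same jet.

Fix the other ear for phalloidin staining to see the bundles before the EM arrives. If they have extra or thickened rows, they may split before all their channels open. For those, try a step toward the tallest row between two identical bursts at a safe drive, in both genotypes. A second-to-first response ratio above one suggests the sinusoid alone missed current. If patching is slow going, 3 µM FM1-43 for 10 to 30 seconds gives a rough screen for channels open at rest.

Normal neonatal currents would be plausible for a bundle maintenance protein. In that case, follow morphology through P10 to P21 and test auditory brainstem responses at about three weeks.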